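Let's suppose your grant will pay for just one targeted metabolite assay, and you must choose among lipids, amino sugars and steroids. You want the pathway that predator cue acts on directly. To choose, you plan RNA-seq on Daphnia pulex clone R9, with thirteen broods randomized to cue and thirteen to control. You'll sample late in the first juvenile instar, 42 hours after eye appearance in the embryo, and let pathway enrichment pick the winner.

Enrichment will summarize whatever difference you feed it, so consider what goes in. At this age, R9 broods come in two expression groups, and the gap between them is bigger than the gap between cue and control. One group has less chitin synthase 1, called kkv, and less neverland1, called nvd1. Both genes rise ahead of molting, so our best guess is that this group is running late. Controls turn up in either group. Now let more of your treated broods fall on one side. You could spend the grant on a pathway that merely distinguishes the groups.

The step that matters most is to sequence each brood by itself, because you can't see this in pools. Take the 500 most variable genes, plot their principal components, and color the points by kkv, by nvd1 and by treatment.

Are the markers about level across broods? Then analyze as you always would, and keep your clusters, since a cluster can be the response itself.

Do the markers follow a split or gradient, with treatments overlapping? Then take their variance-stabilized counts and use the first principal component as each brood's score. With several stages, you would regress that score on stage and keep the residuals. Within each stage, run a likelihood-ratio test of the count model `~ score + treatment` against `~ score`. If the groups are distinct, do this inside one with replicates of both treatments, which costs some power.

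Or do the markers divide treated from control entirely? Then these counts can't separate a shifted schedule from direct action. Before any correction, try clocking the molts of spare broods from each treatment.

There's a question at the back. "Is adjusting guaranteed to give us the right pathway?"

No. It can be done, but it hasn't been established as better than the uncorrected analysis, and it can take real cue effects away. Run enrichment on both gene lists and report both. Buy the assay for a pathway that holds up in each, and if none does, postpone the order and time the molts.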